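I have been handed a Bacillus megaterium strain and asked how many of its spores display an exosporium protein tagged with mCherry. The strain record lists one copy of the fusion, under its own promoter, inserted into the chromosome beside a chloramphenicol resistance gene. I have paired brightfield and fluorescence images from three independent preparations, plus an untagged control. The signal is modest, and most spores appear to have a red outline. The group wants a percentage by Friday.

Images like these arise when mother cells make the fusion and deposit it on their developing spores. If the gene rides on a replicating plasmid, many spores can stay dark although almost all retain resistance, and I would want an integrated strain before trusting the proportion. This fusion is already a single chromosomal copy, so that concern does not apply, and modest brightness is expected. I will go ahead with the ordinary count: pick a few hundred spores per preparation in brightfield, score them against the control, and report the fluorescent fraction.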